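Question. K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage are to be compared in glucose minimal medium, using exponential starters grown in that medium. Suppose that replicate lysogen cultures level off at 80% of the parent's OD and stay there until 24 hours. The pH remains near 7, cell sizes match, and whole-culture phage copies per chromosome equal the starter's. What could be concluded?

Model answer. Carryover of rich broth is excluded because the starters share the test medium. The comparison does involve a host with a potentially lethal occupant, so a deficit could in principle represent cells made and then lost. In LB, this lysogen can grow normally before declining to roughly 10-30% of the parent's final density, apparently because the prophage induces unaided.

That explanation requires phage DNA to multiply relative to the chromosome as cells are destroyed. Here the ratio is unchanged, and the steady plateau agrees with it. The ordinary reading therefore stands: the lysogen makes less biomass from the medium supplied. The result should be reported as a yield reduction of about 20% on glucose, supporting a metabolic cost of carriage.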